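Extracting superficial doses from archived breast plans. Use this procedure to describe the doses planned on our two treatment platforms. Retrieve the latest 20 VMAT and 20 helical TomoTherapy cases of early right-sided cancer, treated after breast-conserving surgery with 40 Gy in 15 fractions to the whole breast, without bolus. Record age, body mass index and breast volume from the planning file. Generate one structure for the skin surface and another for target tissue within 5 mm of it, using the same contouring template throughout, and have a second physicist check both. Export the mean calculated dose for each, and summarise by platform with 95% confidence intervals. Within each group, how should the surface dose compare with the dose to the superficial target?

It helps to follow the dose from the beam to your exported mean. Megavoltage photons enter the breast and set electrons moving, mostly forwards, so energy released at the surface is largely deposited deeper down. With no bolus, little material upstream replaces those electrons. Oblique entry, contaminant electrons and exit dose restore some surface dose on both platforms, but dose still climbs steeply over the first few millimetres. The optimiser then pushes the target towards prescription, usually with no such demand on the skin.

Next, the planning system turns that gradient into voxels, and your template assigns them to structures. Surface voxels can mix air and tissue, and each algorithm handles build-up differently, so the surface value could be off by roughly 10%. Averaging then discards local hot spots. To erase the ordering, though, these effects would have to close a gap probably measuring tens of percent of prescription. A thick skin structure overlapping the target would narrow it, but a thin surface layer, consistently drawn and checked, should preserve it. You are also describing planned dose, so what happens at delivery never enters the number.

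Finally, the means are pooled by platform. The groups could differ in body mass index or breast volume, which alter beam obliquity and separation. That could matter for a small difference between platforms, but your comparison is within each patient, and no plausible breast size removes build-up.

You should find the mean surface dose clearly lower than the superficial target dose in both groups, and in nearly every patient. As rough estimates, expect 50 to 80% of prescription at the surface (20 to 32 Gy) and 85 to 100% in the superficial target (34 to 40 Gy), depending on layer thickness and target cropping. The procedure is suitable as written for describing those calculated doses.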